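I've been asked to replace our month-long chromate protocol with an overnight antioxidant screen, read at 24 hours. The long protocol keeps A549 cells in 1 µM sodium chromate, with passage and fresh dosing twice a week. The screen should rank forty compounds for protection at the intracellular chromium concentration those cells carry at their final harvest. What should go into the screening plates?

Probably less chromate than we use now. On this regimen, cellular chromium settles at roughly a third of its 24-hour value despite redosing. Screening at 1 µM would rank compounds against triple the intended burden, and going higher would be worse.

I'll measure chromium per total cell volume after one day, one week and two weeks, with untreated controls. Multiplying 1 µM by the chronic-to-acute ratio should suggest about 0.35 µM. Uptake might not scale neatly, so I'll test 0.1 to 1 µM in our plates and screen at the dose whose measured chromium matches.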